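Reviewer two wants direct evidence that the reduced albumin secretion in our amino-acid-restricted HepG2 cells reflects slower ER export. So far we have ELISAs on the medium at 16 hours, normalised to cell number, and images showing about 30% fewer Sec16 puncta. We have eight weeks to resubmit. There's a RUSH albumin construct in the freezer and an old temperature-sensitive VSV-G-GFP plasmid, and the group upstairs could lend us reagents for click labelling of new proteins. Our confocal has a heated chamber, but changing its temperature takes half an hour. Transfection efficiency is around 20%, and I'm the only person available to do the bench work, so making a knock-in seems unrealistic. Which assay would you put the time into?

I'd use the RUSH albumin, paired with a chase of endogenous albumin. RUSH timing includes biotin uptake and unhooking, so if restriction slows either, normal export will look slow. It does follow the relevant cargo at a constant 37°C, and 20% transfection is plenty for single-cell imaging. VSV-G is a membrane protein and needs a temperature shift your chamber handles badly. Click labelling usually involves methionine depletion, which muddies an amino acid restriction experiment.

Spend two weeks establishing retention and release. Check that the construct has an ER hook, and use biotin-free medium with dialysed serum in both conditions. Transfect on glass-bottomed dishes with a Golgi marker, then start your usual restriction the next day. Add prewarmed biotin to 40 µM in the matching medium, since complete medium would refeed the cells. Check that more biotin doesn't speed either condition, though this can't fully exclude a release effect. Image several positions every two minutes for 60 to 90 minutes, extending this if the pilot is slow.

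Over the next four weeks, aim for 20 to 30 cells per condition in each of three or four independent experiments. Measure ER signal loss and the initial Golgi rise, normalised to each cell's starting total fluorescence. Compare cells of similar brightness, because restriction may lower expression, and run statistics on the experiment means. Include no-biotin and brefeldin A (5 µg/ml) controls, plus amino acid add-back to test reversibility. If live imaging proves troublesome, fix at 0, 10, 20, 40 and 60 minutes and stain for GM130.

Alongside this, follow endogenous albumin loss from cells and appearance in medium during a cycloheximide chase at 16 hours. This needs no release step and still works should the construct fail. Endo H won't help, as albumin isn't N-glycosylated, so stain for albumin lingering in the ER. Also measure albumin in lysates and medium over a short collection, and check its mRNA. Restriction could well reduce synthesis, which your 16-hour ELISA cannot distinguish from slower export, and Sec16 puncta can fall while transport is normal.

That leaves two weeks for analysis and writing. Claim slower albumin export if both assays agree. If only RUSH slows, suspect the assay. If export turns out to be normal, revise the claim to whatever the synthesis data support.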